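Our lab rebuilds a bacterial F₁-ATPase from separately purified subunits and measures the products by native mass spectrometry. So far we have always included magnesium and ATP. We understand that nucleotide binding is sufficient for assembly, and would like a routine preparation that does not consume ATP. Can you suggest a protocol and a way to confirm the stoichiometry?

Most people substitute whichever nonhydrolysable analogue is on the shelf, but a ligand that supports the early steps may fail at the last one. With AMP-PNP, the largest product can be α₂β₂γε, roughly 110 kDa below the complete head. ADP and ATPγS are better first choices. This rests on limited evidence, and laboratories disagree, so confirm it for your own subunits as follows.

Prepare a 3:3:1 mixture of α, β and γε containing 2 mM MgCl₂, and split it five ways. Leave one portion without nucleotide, and give the others 2 mM ATP, ADP, ATPγS or AMP-PNP. After an hour at 4 °C, measure them gently and identically in ammonium acetate that still contains their magnesium and nucleotide.

Starting from the mass of γε, add the mass of an αβ pair three times, and ask how far each portion gets. ATP must reach the third addition before you interpret any failure. Examine failures by size exclusion as well, because weak complexes can vanish from spectra.

Adopt only a ligand that itself yields α₃β₃γε. Finally, compare ATPase activity with cell-assembled enzyme, since a preparation with the right mass can still be far less active.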